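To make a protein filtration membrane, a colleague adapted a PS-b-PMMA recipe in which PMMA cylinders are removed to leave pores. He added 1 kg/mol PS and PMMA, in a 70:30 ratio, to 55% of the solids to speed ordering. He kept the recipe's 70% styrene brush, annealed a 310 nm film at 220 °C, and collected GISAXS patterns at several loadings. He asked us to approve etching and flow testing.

The natural first move is to check for sharp peaks, trust the familiar brush and etch. Our review advised waiting, because these channels probably run parallel to the membrane and would carry little flow across it. Faster ordering does not make cylinders vertical.

The brush was chosen for neat copolymer. With over half the film now made of very short chains, their likely attraction to the substrate changes the balance. Horizontal cylinders allow the PS matrix and its homopolymer to cover the styrene-rich surface, compensating for the exclusion of the scarcer PMMA. On this brush, it is the lamellar blends that tend to stand.

We asked him to locate the primary peak q* at low loading and follow it through the series. If the dominant in-plane peak of his membrane lies near 0.87q*, he should assign horizontal cylinders. He should then image a fractured edge, since even hexagonal dots on top could be spheres. No replacement brush can be recommended from the slim evidence available, so each candidate needs testing with his actual blend.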